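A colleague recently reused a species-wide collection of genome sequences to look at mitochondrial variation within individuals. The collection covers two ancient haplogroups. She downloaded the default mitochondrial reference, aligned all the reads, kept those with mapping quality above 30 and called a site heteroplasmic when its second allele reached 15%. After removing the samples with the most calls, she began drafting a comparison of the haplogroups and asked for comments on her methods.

Using one reference for everybody is standard practice, but here it confounds haplogroup with distance from that reference. The more distant group can gain many false heteroplasmies, and her thresholds do not prevent this, however deep the coverage. Her cleanup may also have removed good samples mainly from that group.

She should restore the excluded samples and confirm each one's haplogroup on a coding-region tree. The decisive revision is to realign every sample to a complete, reliable sequence near the root of its own haplogroup and redo the counts. She should also run each against the opposite reference with unchanged settings. If both groups deteriorate when swapped, reference choice is contributing calls.

Outlier limits should be recalculated from the matched counts, at the third quartile plus 1.5 interquartile ranges, pooling groups only if their distributions agree. The haplogroup comparison should appear both with and without those outliers.

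Her wording should stay cautious. Support for this correction is limited and lacks independent validation of calls, and surviving sites may still come from nuclear copies or contamination.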